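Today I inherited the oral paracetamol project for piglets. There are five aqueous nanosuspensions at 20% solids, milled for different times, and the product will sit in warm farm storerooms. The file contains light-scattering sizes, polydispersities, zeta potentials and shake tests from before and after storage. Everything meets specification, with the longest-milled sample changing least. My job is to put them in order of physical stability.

I cannot order these without seeing the solids. Paracetamol is appreciably water-soluble, so tiny particles can dissolve and build large crystals that all four tests overlook. Long milling and a warm storeroom could together be the worst case.

I will put resuspended, undiluted drops under the microscope at 200× and 500× before they can dry. Needles exceeding 2 µm disqualify a batch, and I will watch for other large crystals too. Fresh batches that pass get re-examined after ten sealed days at room temperature and 40 °C. Only those passing again enter my ranking.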